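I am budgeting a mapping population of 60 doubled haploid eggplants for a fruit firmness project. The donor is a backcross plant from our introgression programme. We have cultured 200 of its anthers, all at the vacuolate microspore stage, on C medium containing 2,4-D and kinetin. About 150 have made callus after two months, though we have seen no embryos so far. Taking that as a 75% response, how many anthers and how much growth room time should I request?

Fund a small medium comparison first, and base the request on its embryo yield. Callus does not count towards that yield, which is currently zero. Some genotypes that only callus on C medium produce embryos directly on a different formulation.

Compare C with 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, using three replicates of 15 staged anthers each. Incubate for eight days at 35 °C in darkness, then at 25 °C under 16-hour diffuse light. After induction, subculture on R medium every 15 days. If it works, expect embryos in about a month and seedlings around six weeks. The evidence covers only one family, so your pilot must confirm it.

Then divide the embryos required by normal embryos per plated anther. Expect to lose somewhat over half before acclimatisation, so 60 plants need roughly 150 embryos. If your yield were 0.5, that would mean 300 anthers. Add a margin for chromosome doubling, since most regenerants will be haploid, and budget for flow cytometry and markers heterozygous in the donor to exclude somatic plants.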